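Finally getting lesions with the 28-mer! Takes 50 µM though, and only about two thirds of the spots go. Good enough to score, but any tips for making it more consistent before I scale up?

Good news! You're probably near the threshold for cell death, where leaf differences decide the outcome, so I'd standardise the leaves first. Use one sowing and the same two fully expanded leaf positions, watering a few hours beforehand. Infiltrate equal-sized patches at the same time of day, and keep light, temperature and humidity steady.

Your existing scores may show where the trouble lies. Failures clustered by leaf or plant point to physiology, scattered ones to infiltration or a marginal dose, and a decline between sessions to the stock. Freeze single-use aliquots, dilute fresh in low-binding tubes, and check for cloudiness.

Before scaling up, compare 25, 50 and 100 µM on about eight plants, rotating spot positions. Include matched solvent and a scrambled peptide at the top dose, because these concentrations can cause nonspecific damage. Take the lowest dose that works reliably with clean controls. If more peptide doesn't help, try a second infiltration after 24 hours, since it may be degraded quickly.

If the parent protein kills at much lower doses, also try the 28-mer as an uncleaved His-MBP fusion from E. coli, since some segments kill poorly without a carrier. Yours may not benefit, so test 1 µM beside the peptide and identically purified MBP. If it's more reliable, use it for lesions and keep the peptide for ROS.

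If it stays at two thirds, that's workable. Put every treatment on each leaf, score blind on a 0 to 4 scale on a fixed day, and treat the plant as the replicate. Order one lot for the whole series, allowing roughly 1.5 mg per hundred 100 µl spots at 50 µM, plus extra for losses.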